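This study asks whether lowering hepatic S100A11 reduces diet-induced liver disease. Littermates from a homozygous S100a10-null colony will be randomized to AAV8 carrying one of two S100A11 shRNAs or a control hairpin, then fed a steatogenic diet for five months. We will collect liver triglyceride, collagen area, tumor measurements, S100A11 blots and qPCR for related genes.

We will confirm endpoint knockdown and compare each hairpin directly with the control, using the mouse as the unit and separating tumor number from volume.

Where S100A10 is expressed, lengthy S100A11 silencing may deplete that protein and distort fibrosis and tumor readings. Support is limited and steatosis findings conflict between labs, so such models need their own protein check. Here, every group lacks S100A10 from the outset, and treatment cannot lower it. No additional control arm is required, and conclusions will apply to this genetic background.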